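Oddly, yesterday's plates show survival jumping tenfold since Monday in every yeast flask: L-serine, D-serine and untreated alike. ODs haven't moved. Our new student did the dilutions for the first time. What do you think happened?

My bet is a dilution slip. A tenfold jump in every flask, including untreated, is just what you'd get from skipping one 1:10 step, plating the neighboring tube or mislabeling the dilution. Plating 100 µL instead of 10 µL, or entering the wrong factor in the spreadsheet, would do the same. Reusing tips can inflate counts too, but usually less evenly.

Monday's counts could instead have been too low, so see which day fits the earlier curve. Regrowth can happen in old yeast cultures with little change in OD, but is unlikely to strike every flask equally at once.

Ask the student to walk you through the tubes, volumes and arithmetic, then each dilute and plate the same samples today. Use 100 µL into 900 µL, vortex and change tips at every step, and plate three adjacent dilutions. In two or three days, counts at or below Monday's will tell you yesterday was the outlier. If you both get high counts, revisit Monday's records and look for fresh budding as a sign of regrowth.

Unless you can document the exact error, flag and exclude the bad point rather than dividing by ten. Moving each tube back a row after its transfer makes a skipped step easy to spot next time.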